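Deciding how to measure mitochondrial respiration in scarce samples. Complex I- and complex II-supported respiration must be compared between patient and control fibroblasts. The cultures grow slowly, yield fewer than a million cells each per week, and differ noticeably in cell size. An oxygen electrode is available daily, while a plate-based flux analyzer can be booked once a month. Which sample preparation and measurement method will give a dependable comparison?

Use permeabilized cells in the plate-based flux analyzer. It needs only tens of thousands of cells per well, whereas a conventional electrode can consume a week's yield in one run, and isolating mitochondria would waste most of your material.

1. Expand the cultures between bookings, matching passage number and using at least three control lines. Seed about 15,000 to 20,000 cells per well in a 96-well format the day before, with five or six wells per condition and patients and controls on every plate.

2. Permeabilize immediately before measuring with about 1 nM recombinant perfringolysin O, in mannitol and sucrose assay buffer containing phosphate, magnesium, EGTA and 0.2% fatty acid-free BSA. Digitonin is cheaper but needs titrating for each line, which matters when cell sizes differ.

3. Measure complex I-supported respiration with 10 mM pyruvate or glutamate, 2 mM malate and 4 mM ADP. Inject 2 µM rotenone, then 10 mM succinate for complex II, and finally 2 µM antimycin A to obtain the background for subtraction. Adjust everything to pH 7.2 and keep cycles short, because permeabilized cells deteriorate and detach.

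4. Normalize to citrate synthase activity in matched wells, and also report rates per cell and per protein. Cell number alone would confound size with function. The complex I to complex II ratio within each well is particularly useful because it cancels both size and seeding differences.

5. Repeat on three separate bookings, treating cell lines as the biological replicates.

Devote part of the first plate to checking density and permeabilization. Succinate with ADP should give a strong response, and added cytochrome c should raise it by no more than about 15%.

If your electrode is a high-resolution respirometer with a small chamber, the same sequence on a few hundred thousand digitonin-treated cells is a good alternative and avoids the monthly wait. Should the cultures stall, spectrophotometric complex I and II assays on accumulated frozen pellets provide a fallback, though they measure enzyme activity rather than respiration.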